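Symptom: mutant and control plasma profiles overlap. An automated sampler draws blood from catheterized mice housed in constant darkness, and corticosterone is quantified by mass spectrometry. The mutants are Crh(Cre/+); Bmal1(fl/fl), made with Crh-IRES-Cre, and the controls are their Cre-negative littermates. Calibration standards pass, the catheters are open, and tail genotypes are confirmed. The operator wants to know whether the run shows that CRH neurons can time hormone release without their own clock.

Likely cause: One Cre copy leaves BMAL1 in paraventricular CRH neurons, so the rhythm survives. Tail genotyping cannot reveal this.

Check: Co-stain CRH and BMAL1 in floxed mice with one or two copies. Results vary between labs, so confirm the difference in your colony.

Remedy: Intercross the mutants, genotype both Crh alleles, and repeat the sampling with the quarter that are Crh(Cre/Cre); Bmal1(fl/fl). Address knock-in side effects by including Crh(Cre/Cre); Bmal1(+/+) controls. Avoid homozygosity if those controls are abnormal or the insertion disables Crh.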